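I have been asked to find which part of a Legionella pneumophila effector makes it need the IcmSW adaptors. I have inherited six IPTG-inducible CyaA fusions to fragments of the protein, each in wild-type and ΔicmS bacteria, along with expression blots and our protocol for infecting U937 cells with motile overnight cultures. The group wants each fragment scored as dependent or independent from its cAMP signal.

I need an independent fragment to look independent, and overnight cultures could prevent that. As ΔicmS cells enter stationary phase, ClpAP degrades the coupling protein DotL, so every fragment could lose export. Equally old wild-type cells keep their DotL, which means that matching the cultures won't protect me.

Fortunately, Dot/Icm already works during exponential growth, and IPTG supplies my fusions. I will blot hourly samples for DotL to see when the mutant starts losing it. Then I will induce in early exponential phase for about 2.5 hours and collect both strains in late exponential phase, ahead of that loss. The duration is only a working choice, so I must confirm comparable fusion levels.

After washing, I will spin equal numbers onto differentiated U937 cells and read cAMP at one hour. For each fragment, I will subtract the secretion-deficient background from both readings and divide mutant by wild type. RalF should come out near one and SdeA far below. If RalF falls despite equal expression, I will harvest earlier before scoring anything.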